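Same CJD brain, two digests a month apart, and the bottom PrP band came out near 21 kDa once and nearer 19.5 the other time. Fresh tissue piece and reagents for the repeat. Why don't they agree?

My best bet is that the two pieces contained different PrP types. Type 1 runs near 21 kDa and type 2 near 19, and they coexist in roughly a third of sporadic CJD brains, sometimes varying between neighbouring samples.

The next possibility is the digestion, since you also changed reagents. Buffer pH affects where proteinase K cuts, and a weak digest can leave longer fragments that make type 2 resemble type 1. If you probed with 1E4, the error may also go the other way, with weakly digested type 1 showing a band near 19 kDa. Gel variation comes third, particularly if you sized the bands against a prestained ladder alone.

To separate these, redigest both homogenates together with the same enzyme, at 50 µg/ml or more, and pH-checked buffer. Run them side by side between type 1 and type 2 standards, along with any leftover original digests. If the new digests still differ, it's the tissue. If they agree but the originals differ, it's the digestion, so standardise pH, enzyme lot and protein input. If everything lines up, it was the gels.

Should that be ambiguous, or the first homogenate be gone, sample several regions and probe with 12B2, which recognises type 1, and 1E4, which favours type 2. Include a stronger digest, because partly cleaved type 2 can also bind 12B2, and a 19 kDa 1E4 band that gives way to 21 kDa supports type 1. If both types persist, report type 1+2 alongside the codon 129 genotype and histology.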